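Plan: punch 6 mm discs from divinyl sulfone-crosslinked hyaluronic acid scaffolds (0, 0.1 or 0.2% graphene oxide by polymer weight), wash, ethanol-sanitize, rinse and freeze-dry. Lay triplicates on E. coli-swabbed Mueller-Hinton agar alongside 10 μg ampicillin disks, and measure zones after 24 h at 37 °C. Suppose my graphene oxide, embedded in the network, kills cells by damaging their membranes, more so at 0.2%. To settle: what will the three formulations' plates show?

A zone forms only when something leaves the disc and diffuses through the agar at an inhibitory concentration. Ampicillin does that easily. Your graphene oxide consists of sheets, typically hundreds of nanometres to micrometres across, trapped in a crosslinked network, and it must touch a cell to damage its membrane. Even a sheet that escaped would barely move through agar. There is also very little of it: a disc weighing roughly 2 to 5 mg holds only 4 to 10 μg at the higher loading, much of it buried in polymer. Any killing will therefore be confined to the contact surface, and doubling the loading won't extend its reach.

Could something else produce a halo? Residual divinyl sulfone or ethanol could diffuse, but thorough washing and freeze-drying should leave too little to matter. If a halo did appear, particularly around the 0% disc, I would suspect leftover crosslinker first. The dry discs will also take up water and swell, which may disturb the lawn at their edges, but that should be slight and similar across formulations.

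I expect all three formulations to look the same, with lawn growing up to the disc edge and no zone, conventionally recorded as 6 mm. Ampicillin should give roughly 15 to 22 mm with a susceptible strain. Growth might be thinner beneath the graphene oxide discs, but covering the agar also affects growth, so that is hard to interpret. These plates will look negative even if your proposed killing is real. To detect it, put a small, known inoculum directly onto prehydrated scaffolds, incubate for a few hours in a humid chamber, recover the cells by vortexing or gentle sonication, and compare colony counts with the 0% scaffold. Add membrane-integrity staining, with cell-free scaffolds to check for dye quenching, and keep the diffusion plates as a check for leachables.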